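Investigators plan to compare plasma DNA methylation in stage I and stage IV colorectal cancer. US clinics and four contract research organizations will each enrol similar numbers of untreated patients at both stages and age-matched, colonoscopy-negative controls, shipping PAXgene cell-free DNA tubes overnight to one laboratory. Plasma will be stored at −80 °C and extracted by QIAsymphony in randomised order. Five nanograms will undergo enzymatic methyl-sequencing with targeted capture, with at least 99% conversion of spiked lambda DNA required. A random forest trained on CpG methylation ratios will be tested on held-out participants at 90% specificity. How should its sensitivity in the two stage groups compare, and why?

Plasma cell-free DNA comes mostly from blood cells, with tumours contributing a variable fraction. Enzymatic methyl-sequencing reads the methylation of these fragments, and the classifier detects cancer when enough tumour-derived molecules shift the CpG ratios away from the normal background. Five nanograms is roughly 1,500 haploid genome copies. At a tumour fraction of 0.1% or less, plausible in stage I, each locus is represented by only one or two tumour molecules at best before library losses. Stage IV disease often contributes several percent or more, giving tens to hundreds per locus. Combining many loci helps with weak signals but does not remove this gap.

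Could handling differences between sites create or hide the difference? They would need to track with disease group or be large enough to swamp the tumour signal. Here every site supplies both stages and controls in similar numbers, the tubes limit leukocyte lysis during overnight shipping, and one laboratory extracts samples in random order and applies a common conversion standard. Remaining variation should add a little noise to all groups without changing their ranking.

Sensitivity at 90% specificity should therefore be clearly higher in stage IV than in stage I. Larger tumour burden and metastases, especially in the liver, release more DNA, so most stage IV cancers should be detected, while more stage I cancers will fall below the threshold. The exact percentages will depend on the panel and cohort.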